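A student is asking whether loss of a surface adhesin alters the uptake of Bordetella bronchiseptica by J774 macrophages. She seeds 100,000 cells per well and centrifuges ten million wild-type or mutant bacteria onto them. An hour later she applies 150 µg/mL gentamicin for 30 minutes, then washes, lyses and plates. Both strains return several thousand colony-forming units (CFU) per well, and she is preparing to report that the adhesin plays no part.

The telling detail is that a modest dose had only 30 minutes to kill ten million bacteria, while the result rests on a few thousand.

**1. Why might the strains look alike even if they differ?**

True recovery can be around 0.01% of input, or 1,000 CFU here. If the drug kills 99.9% of the inoculum, 10,000 bacteria remain, and washing will not remove those that adhere. Internal counts of 1,000 and 2,000 could then read as 11,000 and 12,000. Her spin adds another error by speeding cytotoxic damage, which lets gentamicin reach internalized bacteria.

**2. How should she repeat the experiment?**

The dose matters most, and she should expect to need about 1 mg/mL, which is 20 µL of 50 mg/mL stock per mL of final volume. Evidence for that figure is narrow, so she must test both strains. She exposes each full inoculum in cell-free assay medium to 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C, washes out the drug, and plates the whole sample. The lowest dose that reproducibly yields no colonies becomes her working dose.

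Next she infects at 100 bacteria per cell for one hour without centrifuging and applies that dose for 30 minutes. Before lysis, she measures lactate dehydrogenase in the medium, and reduces the inoculum or infection time if it exceeds uninfected controls. She then washes, lyses with 0.5% Triton X-100, and plates. Percent recovery is 100 × recovered CFU / input CFU.

**3. What would make the new answer trustworthy?**

Input CFU multiplied by the cell-free surviving fraction must fall far below her smallest count. Microscopy that separates internal from surface bacteria should support any strain difference, since concentrated gentamicin might enter cells. Parallel wells given 40–100 nM bafilomycin A1 with the gentamicin provide a last check, because higher counts there suggest lysosomal killing during treatment.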